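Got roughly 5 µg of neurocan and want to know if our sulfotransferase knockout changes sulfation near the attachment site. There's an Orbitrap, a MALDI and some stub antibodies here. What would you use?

I'd use the Orbitrap for LC-MS/MS of chondroitinase-treated glycopeptides, since it ties sulfation to a particular attachment site. You'll need wild-type neurocan prepared alongside, and ideally independent preparations of each.

Rehearse on decorin, then commit about 2 µg and save the rest. Digest with 5 to 10 mU of protease-free chondroitinase ABC in ammonium acetate at pH 8 for three hours at 37 °C. Reduce, alkylate, digest with trypsin overnight and desalt on a C18 tip. Skip enrichment if the protein is pure, and use low-binding tubes. Adding Glu-C helps if the tryptic peptides are too long.

Inject 200 to 300 ng in positive mode with a gentle source and stepped HCD around 20, 30 and 40%. Compare sulfation states by precursor areas for each peptide, because sulfate is readily lost in HCD but largely survives gentle nanospray. You therefore shouldn't need to spend sample on a negative run. Source loss can vary, so check that your decorin shows roughly one sulfate per GalNAc, and soften the source if it falls well short. Watch for linker phosphate, which is only 9.5 mDa heavier than sulfate.

This covers the linker and first disaccharide, but won't readily distinguish 4- from 6-sulfation, so a swap could look like no change. If your enzyme controls either position, blot about 100 to 200 ng of digested protein per lane with 2B6 for 4-sulfated, 3B3 for 6-sulfated and 1B5 for unsulfated stubs, normalizing to core protein. Include an undigested control. I'd skip MALDI, where sulfate loss would blur the comparison.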